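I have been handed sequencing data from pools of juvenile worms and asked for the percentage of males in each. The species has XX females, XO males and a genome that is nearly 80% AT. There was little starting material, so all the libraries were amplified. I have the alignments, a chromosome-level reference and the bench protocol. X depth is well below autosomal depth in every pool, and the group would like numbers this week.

Before counting males, I need to know what females look like under this protocol. The usual 2(1 − R), where R is X:autosome depth, assumes they give 1. But PCR can deplete AT-rich fragments. *Strongyloides ratti* females can sit near 0.68, apparently because their X is just two points lower in GC. My whole deficit could be technical.

I'll compare the chromosomes' GC, then request replicate known-female libraries with the same input, polymerase, cycles, platform and filters. Their ratio, b, gives me m = 2(1 − R/b), assuming equal DNA per worm.

If females are unavailable, I'll bin fragment-sized, uniquely mappable autosomal windows by GC and predict each X window's depth from its bin, dropping sparse bins. Mean predicted X depth over mean autosomal depth becomes b, with R taken from the same windows.

The evidence is mixed across labs, and mapping could contribute, so I can't treat 0.68 as universal. I'll check that R/b holds steady across GC bins and scaffolds. I'll also report replicate spread, since a 5% baseline error could shift my answer by ten points.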